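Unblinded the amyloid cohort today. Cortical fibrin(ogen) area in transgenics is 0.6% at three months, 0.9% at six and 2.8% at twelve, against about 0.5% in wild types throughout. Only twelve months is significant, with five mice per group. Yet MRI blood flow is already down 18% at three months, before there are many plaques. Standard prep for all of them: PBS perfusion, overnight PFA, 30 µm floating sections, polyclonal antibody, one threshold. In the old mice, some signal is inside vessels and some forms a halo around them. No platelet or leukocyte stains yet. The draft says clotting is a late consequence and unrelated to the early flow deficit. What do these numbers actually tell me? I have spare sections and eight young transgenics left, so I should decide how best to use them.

Your numbers show substantial fibrin(ogen) accumulation by twelve months, but they don't show that clotting starts late or is unrelated to the early flow deficit. Perfusion leaves firmly lodged material and can wash out loose, transient clots, making onset look late. Whether your young mice have these needs checking without perfusion.

Five mice per group could also miss a real rise at six months, and sparse capillary blockages would barely change area coverage. Your antibody probably detects both fibrinogen and fibrin, so halos suggest leakage, while luminal signal could be clot or residual blood.

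I'd use the sections first, though negatives won't exclude early clotting.

- Co-stain fibrin(ogen) with CD31 and either CD41 or Ly6G, then count plugged capillaries blind, per vessel length and per mouse.
- Score luminal and extravascular signal separately, adding IgG for leakage and an amyloid stain for angiopathy.

Save the eight mice for two-photon imaging of capillary stalls, diameter and red cell velocity, alongside matched wild types. Inject fluorescent fibrinogen beforehand and record time series, scoring moving aggregates and fixed plugs separately. Neutrophil stalling and pericyte constriction are also plausible explanations. Measure each mouse at baseline, after vehicle and after one intervention, choosing anticoagulation if imaging shows clots or anti-Ly6G if neutrophils dominate.

Without two-photon access, use paired MRI around anticoagulation, which tests the draft's claim directly. You could also pilot immersion fixation on untreated, unperfused brains from both genotypes, counting aggregates with fibrin-specific or platelet staining, since retained plasma contains fibrinogen.

For now, write: "Reduced blood flow preceded detectable cortical fibrin(ogen) accumulation in perfused sections, although an early contribution from transient clots or other microvascular obstruction cannot be excluded."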